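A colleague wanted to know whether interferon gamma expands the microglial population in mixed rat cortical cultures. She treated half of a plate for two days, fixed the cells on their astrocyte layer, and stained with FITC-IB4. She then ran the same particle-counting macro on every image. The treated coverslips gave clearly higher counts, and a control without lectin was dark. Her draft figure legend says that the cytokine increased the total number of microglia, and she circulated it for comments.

The legend claims more than this stain can show. In these cultures, IB4 can label round, activated microglia strongly while leaving ramified ones barely brighter than the astrocytes. Untreated wells usually have the largest ramified share and so lose the most cells from the count. If two thirds are ramified, as few as one third might be counted. A cytokine that merely made existing cells round and bright would then seem to multiply them.

The dark control does not help, because it cannot reveal cells the lectin missed. A lower threshold would bring in the background along with the faint cells.

She should stain treated and untreated sister coverslips together for Iba1, IB4 and nuclei, then image at least ten random fields per culture without consulting the lectin channel. Every nucleus in an Iba1-positive cell body goes into the total. Dividing the round, IB4-bright, Iba1-positive cells by that total gives the round fraction. Her legend stands only if total density rises. If the round fraction alone rises, she should test for activation with a marker such as MHC II.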